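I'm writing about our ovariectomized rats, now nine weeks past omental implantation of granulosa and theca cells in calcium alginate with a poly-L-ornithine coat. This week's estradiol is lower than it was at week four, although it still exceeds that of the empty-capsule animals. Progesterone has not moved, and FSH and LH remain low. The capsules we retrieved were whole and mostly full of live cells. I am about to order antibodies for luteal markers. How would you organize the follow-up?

This pattern can arise when calcium alginate changes around living cells, possibly by mineralizing, with estradiol waning from around day 40-60 while the other hormones hold. Luteinization would be more convincing if progesterone were climbing, so start with the gel. Apply von Kossa stain to explants and measure estradiol each week to day 90. Next, run calcium and strontium capsules side by side. Deposits and decline confined to calcium would implicate the gel. You need that check because the mechanism is unproven, strontium evidence is sparse, and laboratories disagree about calcium.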